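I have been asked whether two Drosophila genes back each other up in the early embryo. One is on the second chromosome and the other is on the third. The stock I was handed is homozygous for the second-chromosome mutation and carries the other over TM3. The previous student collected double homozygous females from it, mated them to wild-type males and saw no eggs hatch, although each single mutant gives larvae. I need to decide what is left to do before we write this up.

These females lack TM3, but all came from it, so more eggs cannot separate genotype from stock history. In C. elegans, a parental balancer can matter even after it segregates away: mus-81; him-6 and slx-1; him-6 appear completely lethal from nT1 stocks, yet roughly a sixth of eggs hatch from hT2 stocks, the better choice there. That evidence is limited and may not extend to flies, so I will check. I will balance the other mutation over CyO, leave out TM3 and score hatching again. Until then, I will report the zero as specific to this stock, with TM3 possibly contributing.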